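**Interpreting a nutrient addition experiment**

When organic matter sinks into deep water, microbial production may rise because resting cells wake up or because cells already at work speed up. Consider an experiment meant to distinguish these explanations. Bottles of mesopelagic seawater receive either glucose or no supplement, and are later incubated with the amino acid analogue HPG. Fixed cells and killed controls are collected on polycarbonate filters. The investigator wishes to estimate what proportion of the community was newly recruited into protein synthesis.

An insensitive assay confuses acceleration with awakening. Faint cells go uncounted in unsupplemented bottles, then appear as recruits when feeding brightens them. Preparation must therefore suit the least active treatment and be identical throughout.

Perform the copper click reaction on unembedded wedges, using 5–10 µM fluorescent picolyl azide for 30 minutes in darkness, then wash and dry. Conventional azide reacts less efficiently and can overlook half the otherwise detectable cells. Any agarose needed for CARD-FISH is applied afterwards, as prior embedding raises background about twofold. Finally, dry each wedge face down on a slide coated with 3% gelatine and remove the membrane, reducing background to roughly one third.

Score at least 800 DAPI-stained cells per replicate at a single exposure, with fewer than 2% of killed cells exceeding the threshold. Provided abundance has not changed, apparent recruitment is the supplemented active fraction minus the unsupplemented fraction.

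Some dim cells may still escape detection, so recruitment can remain overstated. The procedure has had limited testing, and cell recovery should be verified against initial counts in both treatments.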